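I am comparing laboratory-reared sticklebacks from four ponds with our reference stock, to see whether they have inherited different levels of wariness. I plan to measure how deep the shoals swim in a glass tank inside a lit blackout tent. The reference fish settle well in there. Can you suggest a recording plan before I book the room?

Give every population two conditions: the tent, and the same tank standing uncovered mid-room. Enclosure can hide extreme bottom-dwelling in some zebrafish mutants and uncover surface-dwelling in others without shifting controls, so your reference fish cannot vouch for the tent. Whether sticklebacks respond likewise is uncertain, and this design will check it.

Match water depth and brightness, use fresh shoals, and score top, middle and bottom occupancy per shoal. Estimate each population's difference from the reference in each condition, then compare those differences. Call populations similar only if intervals exclude meaningful differences in both.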